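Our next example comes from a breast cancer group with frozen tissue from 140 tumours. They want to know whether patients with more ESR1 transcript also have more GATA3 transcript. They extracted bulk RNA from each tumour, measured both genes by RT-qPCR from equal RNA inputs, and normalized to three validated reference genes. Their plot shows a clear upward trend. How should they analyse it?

You may be tempted to ask about library size, so let us recall when that matters. In bulk RNA-seq, each sample yields a different total number of reads, and we usually divide by one factor per sample. Many genes do not rise in proportion to that total, so they remain tied to it after division. Two such genes can appear related, or lose a real relationship. With sequencing counts, you would test every normalized gene against log library size and correct gene by gene if you found dependence.

Now look at how these numbers were obtained. They came from RT-qPCR. Nobody sequenced a library or divided by a read total, so that source of distortion is absent.

The group should proceed in the usual way. For each gene, they subtract its Ct from the mean reference Ct, which gives relative expression on a log scale. They then correlate the two sets of values and report a confidence interval. As with any bulk tissue, subtype and tumour cell content deserve attention before anyone claims that one gene regulates the other.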